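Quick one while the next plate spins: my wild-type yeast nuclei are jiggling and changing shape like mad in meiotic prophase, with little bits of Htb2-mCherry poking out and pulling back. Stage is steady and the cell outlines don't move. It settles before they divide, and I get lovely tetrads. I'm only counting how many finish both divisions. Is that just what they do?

Yes, that's just what they do. You're describing the rapid chromosome movements of meiotic prophase. The telomeres attach to the nuclear envelope and are coupled through it to the actin cytoskeleton, which tugs the chromosomes around and deforms the nucleus. The little Htb2-mCherry protrusions are bits of chromosome being pulled out and springing back. The movement helps homologs pair and untangle, and it dies down before the first division, just as you're seeing. With lovely tetrads at the end, there's nothing to fix.

For your count:

- Score a cell as finishing both divisions when it has four distinct histone masses that stay separate for two or three frames, so a passing lobe doesn't get counted.
- If you see only three, flick through the z-slices, because the fourth often hides behind another.
- Choose your cells at the start of the movie and use the same cutoff time throughout, so those that never divide stay in the denominator.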